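A pellet of fluoride-fed bacteria can contain almost none of the fluorinated sugar phosphate that they were engineered to make. I'd have blamed the pathway, but the compound is out in the broth, despite its charge. It may escape through damaged membranes, although the route is unsettled.

My other reading was on testing tea for alkaloids. Wetting the powder before a citrate-buffered acetonitrile extraction shrinks the peaks, probably because the charged alkaloids prefer the water, which gets thrown out. In each case a low reading can reflect where the analyst looked.

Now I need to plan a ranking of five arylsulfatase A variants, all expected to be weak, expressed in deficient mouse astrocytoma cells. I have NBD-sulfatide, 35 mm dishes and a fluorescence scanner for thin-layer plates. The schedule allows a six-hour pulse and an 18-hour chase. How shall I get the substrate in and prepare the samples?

Scraped cells would be my bacterial pellet or acetonitrile layer, and spent medium my broth or water. The chemistry differs, but the fluorescent products of this lipid do mostly leave the cells. From cell extracts I could label a partly working variant dead. The tea remedy of leaving out water is no use with living cultures, so I'll follow the microbiologists and assay the liquid.

Loading comes first. Being anionic, sulfatide can ride on a DNA transfection reagent, for three to four times the uptake that albumin gives. Each dish gets 5 nmol dissolved in 1.5 µL methanol and mixed with 1.5 µL FuGENE HD. After the chase I'll recover the medium's lipids on C18, elute with chloroform/methanol (1:1), and rank the variants by released products, with untransfected cells as the baseline.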